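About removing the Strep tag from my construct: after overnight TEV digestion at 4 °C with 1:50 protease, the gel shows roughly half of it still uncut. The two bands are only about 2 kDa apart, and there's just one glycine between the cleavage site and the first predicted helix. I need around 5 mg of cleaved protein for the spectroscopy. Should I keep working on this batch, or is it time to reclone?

Keep going with this batch, since about 15 mg of starting protein should give you 5 mg even at half cleavage. The nearby helix is probably hindering TEV, but you can separate the two forms by their tag.

Add fresh TEV to 1:10 with 1 mM DTT or 0.5 mM TCEP, and leave it for 3 to 4 hours at room temperature, if your protein tolerates that, then overnight in the cold. Pass the digest over Strep-Tactin and collect the cleaved protein in the flow-through. Dialyze out any desthiobiotin or biotin first, or the uncut protein will come through too. Remove His-tagged TEV on nickel resin, and finish with SEC into your spectroscopy buffer. Check the result on a Tricine gel or by intact mass.

If cleavage stays at half despite the extra protease, run a little on SEC, because the resistant fraction may be aggregated. An oligomeric protein is also awkward, as mixed oligomers stick to the resin and take cleaved subunits with them.

Reclone if you can't recover enough or will need this protein regularly, adding four or five glycine and serine residues between the site and the helix. It's also worth comparing tagged and cleaved spectra, since a Strep tag often makes no difference and you may be able to skip cleavage.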